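RNA aligners are meant to find where transcripts were spliced. But a slightly mismatched read can score better when split between two similar repeats, so among millions of reads, some reveal splices that never happened.

Sequencing virus from an artificial bloodmeal is meant to measure its diversity. Scattered base changes, probably caused by oxidation in blood, can pass quality filters and be counted as rare variants. Both methods turn infrequent errors in plentiful ordinary material into discoveries.

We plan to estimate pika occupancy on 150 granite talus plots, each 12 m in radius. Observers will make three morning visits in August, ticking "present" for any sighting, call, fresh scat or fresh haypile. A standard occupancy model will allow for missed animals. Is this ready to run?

Here too, every positive is accepted, and repetition gives small errors many chances.

| Ordinary material | Error | Apparent finding |
|---|---|---|
| Unspliced reads | Wrong split | New splice |
| Unmutated RNA | Probable damage | New variant |
| Empty plots | Misdated sign, misplaced call | Resident pika |

Expect occupancy to come out too high. Suspect splices can be filtered away, but discarding scat would sacrifice the most detectable sign, so revise the records instead.

Keep each sign separate and grade every observation. Confident sightings and fresh, mucus-bound scat are unambiguous. Other fresh scat alone, haypiles alone and calls are ambiguous, since even a real call may come from outside the plot. Fit true and false detection probabilities for each sign, fixing the false probability at zero for unambiguous records. Those confirmed plots allow the model to tell the two rates apart.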